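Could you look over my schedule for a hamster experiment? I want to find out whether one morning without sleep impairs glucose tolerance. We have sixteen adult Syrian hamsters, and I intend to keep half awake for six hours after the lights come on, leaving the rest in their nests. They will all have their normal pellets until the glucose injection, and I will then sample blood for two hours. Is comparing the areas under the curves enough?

A quick comparison could blame sleep loss for a recent meal or an energy deficit. Deprived mice may double their intake or lose around 5% of their weight, but reports conflict, so check your hamsters.

First measure intake, counting spilled and hoarded food. Compare final weights with each animal's same-hour average from two baseline days. If they eat extra, match intake or withhold pellets from both groups throughout. Even hearty eaters can run a deficit. If weight drops, pair-feeding is inadequate, so add sleepers fasted to the same loss and compare deprived animals with both controls.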